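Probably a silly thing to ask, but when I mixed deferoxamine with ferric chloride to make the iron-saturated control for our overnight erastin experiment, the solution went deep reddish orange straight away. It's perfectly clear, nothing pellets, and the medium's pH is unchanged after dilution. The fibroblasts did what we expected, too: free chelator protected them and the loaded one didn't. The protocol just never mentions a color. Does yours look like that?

That color is exactly what you should see. Deferoxamine binds ferric iron almost immediately to form ferrioxamine, which is deep reddish orange and absorbs broadly around 430 nm. A clear solution, unchanged pH and loss of protection all say your control is working, so carry on with it. Add the color to the protocol, since it's a handy check that the complex has formed in each new batch.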